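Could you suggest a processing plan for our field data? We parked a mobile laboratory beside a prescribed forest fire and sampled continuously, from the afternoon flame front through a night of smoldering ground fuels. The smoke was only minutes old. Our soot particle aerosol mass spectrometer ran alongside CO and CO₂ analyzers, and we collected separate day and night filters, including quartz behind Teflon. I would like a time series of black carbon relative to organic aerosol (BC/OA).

Build the entire series on C₁⁺–C₄⁺. Overnight, the laser probably charred organics, generating C₅⁺ above all, plus heavier clusters. Counting everything could raise nighttime BC around tenfold, and stopping at C₅⁺ still admits the biggest spurious contribution. Laser-off subtraction cannot cancel it.

Fit through C₂₅⁺, resolving C₅⁺ from C₂H₄O₂⁺, and estimate C₁⁺ from C₃⁺ using your calibrant's ratio. Add the four lightest clusters in nitrate-equivalent mass, then divide by the product of collection efficiency and a relative ionization efficiency based on those ions. Divide that BC by simultaneous laser-on OA.

To locate affected periods, plot the C₅⁺–C₂₅⁺ share of all clusters against combustion efficiency, watching for shares near 90% with strong C₅⁺.

The evidence behind this approach is narrow, so test it on your day and night filters. Measure thermal-optical elemental and organic carbon, subtract the backup filter's vapor contribution from OC, and calculate EC/(1.8 × OC). Expect the full sum to match only during flaming, and the restricted sum during both phases. Agreement supports your ratios without establishing absolute BC.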